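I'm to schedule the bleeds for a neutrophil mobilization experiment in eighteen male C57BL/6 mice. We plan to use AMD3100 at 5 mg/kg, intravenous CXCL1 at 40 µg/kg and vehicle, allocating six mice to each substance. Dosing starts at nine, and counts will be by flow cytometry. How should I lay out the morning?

Daily rhythms could shift the counts, but the vehicle group will reveal that drift.

I do have two agents acting on one process, and doses that are harmless apart can be dangerous when they meet. Given simultaneously at these doses, this pair can quickly kill even wild-type mice, for unknown reasons. Labs' results are mixed, so anyone combining them should give AMD3100 20 minutes ahead and check tolerance in a few animals.

That hazard needs both agents in one mouse, though. Three groups of six account for all eighteen, so each animal receives just one substance, at a dose tolerated alone. My timetable needs no waiting period. I'll take baselines, inject once with the groups interleaved, and bleed each mouse one, two and three hours after its injection.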